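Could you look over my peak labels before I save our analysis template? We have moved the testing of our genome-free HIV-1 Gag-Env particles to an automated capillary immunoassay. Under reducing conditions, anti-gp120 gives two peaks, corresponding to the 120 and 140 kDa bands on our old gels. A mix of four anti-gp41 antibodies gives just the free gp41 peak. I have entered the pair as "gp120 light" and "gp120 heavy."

Rename the heavier peak "putative gp160." Antibody mixes that bind free gp41 well can fail to detect precursor, and capillaries offer no protection against that. Check your strain for the 2F5 epitope in the membrane-proximal external region, titrate 2F5 until it detects a comparable load of known gp160, and run your sample beside Env-free particles. A small specific signal under only the heavier peak supports uncleaved Env. This behavior is not widely documented, so confirm on a conventional anti-gp120 blot, where complete PNGase F digestion should leave products near 60 and 90 kDa if both species are present.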